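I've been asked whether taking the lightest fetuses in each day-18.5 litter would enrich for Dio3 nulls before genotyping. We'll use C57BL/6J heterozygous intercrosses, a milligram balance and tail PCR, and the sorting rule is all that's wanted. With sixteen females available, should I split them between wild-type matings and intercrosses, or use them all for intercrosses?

I hesitate over comparing animals that share a pregnancy, because an affected reference can mask a difference. In tumor work, control T cells can clear a surgical remnant unaided, leaving engineered cells no visible advantage. And wild types in Dio3 litters can grow abnormally themselves, probably through hormone exposure, so they can misrepresent how far nulls are from normal.

But that error requires a claim about normal growth, and I'm making none. Whoever uses my rule will be choosing among littermates. Any shift common to the litter leaves their order intact, and fetuses from other crosses will never be candidates.

I'll choose intercrosses throughout, rank weights within each litter, and check by PCR whether nulls are overrepresented at the bottom.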